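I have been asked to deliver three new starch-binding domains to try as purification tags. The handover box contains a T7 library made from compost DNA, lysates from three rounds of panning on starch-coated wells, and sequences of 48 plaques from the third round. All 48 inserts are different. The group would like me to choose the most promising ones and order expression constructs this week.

Before I rank these, do I have any reason to think they bind? A glycan selection may gain only 10- to 15-fold per cycle once regrowth is counted. If a useful domain began at 10⁻⁸, three cycles at 15-fold put it near one in 30,000. My chance of having picked it is 1−(1−f)^48, with f its fraction, which comes to under 0.2%. I would probably be ordering background.

I need it nearer 10%. Writing odds as f/(1−f) and net gain as E, the number of rounds is log(target odds / starting odds) / log(E). That gives about six at 15-fold and seven at 10-fold. I will budget eight, and the order will have to wait.

That gain is a poorly established figure, so I will first dilute a known starch binder into insertless phage at several ratios, down to 10⁻⁸, and track it through panning by plaque PCR. Then I can redo the sum.

Next I will check that round one had ample coverage, around 3,000 copies per clone, and bound overnight at 4°C. If so, I can carry on from the third lysate. Otherwise I will restart.

Each later round gets two hours of binding at 37°C, six washes with Tween, three without, and an hour of elution with competing sugar at 37°C. I will swap 3% BSA and 5% skim milk every two rounds to discourage blocker binders. I will titer a little eluate, amplify the remainder, and keep a stock each time.

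My shortlist will come from repeated insert sizes that sequencing shows to be the same clone, since titers alone cannot tell me that. Each purified candidate then needs a multivalent binding assay, because affinity may be weak, some will not bind, and the eluting sugar does not establish specificity.

I should also warn the group that I cannot promise three. Only a handful of sequences may survive, mostly from abundant organisms, and outcompeted clones will not return.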